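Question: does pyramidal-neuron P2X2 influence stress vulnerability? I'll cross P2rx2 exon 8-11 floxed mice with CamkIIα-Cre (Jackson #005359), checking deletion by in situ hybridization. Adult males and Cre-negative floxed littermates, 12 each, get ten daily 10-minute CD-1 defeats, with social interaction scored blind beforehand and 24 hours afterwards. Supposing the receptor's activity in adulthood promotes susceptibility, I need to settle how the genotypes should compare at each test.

Let's begin with what we measure, which is time spent near an unfamiliar CD-1 mouse. That responds to social avoidance, but also to movement and general exploration. A mutant that simply moved or investigated more could look resilient. The effect would need to be sizeable, and we should then see it in the pre-defeat test or in activity with the target absent. If P2X2 did nothing, we would expect both genotypes to start alike and fall by similar amounts.

Could deletion alter development and give us the same signal? This Cre is not inducible, but #005359 is the T29-1 line, which begins recombining around the third to fourth postnatal week in forebrain pyramidal neurons, most prominently in CA1. Neuron production, migration and much early wiring are over by then. We can't exclude an adolescent contribution, but compensation would have to replace most of the receptor's adult function to erase the predicted difference, and nothing here suggests that.

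We should also consider where deletion happens. This line can recombine in the male germline, which could put a deleted allele into our Cre-negative controls. Passing Cre through the mother and genotyping for the deleted allele handles that, while the in situ hybridization confirms loss in the intended neurons.

Given our supposition, we should see similar social interaction in both genotypes before defeat. At 24 hours after the last defeat, the Cre-negative floxed mice should show reduced interaction on average, while the conditional knockouts should retain more, with higher interaction ratios and fewer susceptible animals. The comparison that captures this is the genotype-by-test interaction, with a smaller decline in the knockouts. We should expect some overlap, since some control mice are naturally resilient.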